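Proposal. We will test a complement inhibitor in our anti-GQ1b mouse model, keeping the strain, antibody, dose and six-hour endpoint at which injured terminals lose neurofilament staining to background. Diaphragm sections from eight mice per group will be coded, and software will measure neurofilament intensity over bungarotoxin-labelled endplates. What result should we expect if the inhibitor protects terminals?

Review. Observer bias is the customary objection, but coding and automated measurement address it. Reading structural survival from a stain gave me more pause, since labels can mislead once separated from their source, as when a root's fluorescent reporter seeps into cells that never made it.

For that error to arise here, staining must outlive the terminal's integrity. It can after anti-GM1, where fragments still stain at six hours and must be scored as injured. Under your unchanged conditions, however, injury removes the stain, leaving nothing to mimic preservation.

Intensity is therefore appropriate. Average it per mouse, and expect low values with vehicle and values nearer uninjured tissue if the inhibitor works. Proceed as proposed.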